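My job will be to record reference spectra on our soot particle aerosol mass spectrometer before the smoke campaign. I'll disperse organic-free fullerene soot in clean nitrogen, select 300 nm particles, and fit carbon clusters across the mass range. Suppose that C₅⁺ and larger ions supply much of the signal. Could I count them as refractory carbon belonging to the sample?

I'd be trusting an active detection step not to invent its own signal. That trust can fail, as when amplification yields falsely shortened DNA repair fragments, probably because primers bind inside them. It fails on this instrument with smoldering smoke, where the laser probably chars organics and only C₁⁺–C₄⁺ should count as black carbon.

But charring needs organic matter to work on, and neither this powder nor its carrier gas supplies any. The particles are already carbon when they enter, and fullerene-rich soot is known to give large clusters from real refractory material. So yes, that carbon would belong to the sample. I'll keep the large clusters in the sum and process the spectra normally.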